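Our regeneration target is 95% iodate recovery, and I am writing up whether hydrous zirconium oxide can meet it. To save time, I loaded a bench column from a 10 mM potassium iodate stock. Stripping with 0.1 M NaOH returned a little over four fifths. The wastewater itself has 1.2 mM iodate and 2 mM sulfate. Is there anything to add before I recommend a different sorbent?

That recommendation could discard a material that meets your target. Strong, competitor-free iodate leaves an alkali-resistant residue, whereas feeds like your wastewater usually strip almost completely, though they load much less. The residue transfers neither as a percentage nor as an amount per gram. Sulfate may block the sites responsible, but that explanation is unproven.

Repeat the measurement on new oxide using the wastewater at its own pH. Keep loading past any overshoot until the effluent steadies at the feed concentration. For each fraction, multiply its volume by the feed concentration minus the effluent concentration, then add these products, including negative ones, to obtain the amount bound.

After a quick rinse, elute with 0.1 M NaOH until release is negligible, and divide the amount eluted by the amount bound. Verify any deficit by assaying the solid for iodine. Rinse, recondition with 0.1 M HCl until inlet and outlet pH match, and repeat several times. Compare the later cycles with your target, and quote the first separately because it can run low.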